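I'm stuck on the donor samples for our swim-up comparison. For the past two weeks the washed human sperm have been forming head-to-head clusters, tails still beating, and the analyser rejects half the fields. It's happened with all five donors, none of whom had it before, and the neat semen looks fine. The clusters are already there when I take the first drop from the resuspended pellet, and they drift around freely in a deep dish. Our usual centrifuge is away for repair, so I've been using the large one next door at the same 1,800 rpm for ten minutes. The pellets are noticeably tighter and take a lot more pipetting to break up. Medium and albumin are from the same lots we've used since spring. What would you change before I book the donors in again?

I'd turn the spin down first. The same rpm in a larger rotor gives more force, and hard packing followed by vigorous pipetting can damage sperm and leave their heads sticky. At 1,800 rpm, a 10 cm radius gives about 360 g, while 18 cm gives about 650 g.

- Use 300 g for ten minutes with a gentle brake. Measure from the spindle to the tube bottom in its spinning position, since 300 g needs about 1,340 rpm at 15 cm and 1,160 rpm at 20 cm.
- Check that the borrowed centrifuge isn't refrigerated or running hot.
- Remove the supernatant promptly, flick the pellet loose and resuspend gently with a wide-bore tip.

Book one donor first and split the ejaculate between the current spin and 300 g, keeping an unspun portion diluted in medium. Count clusters immediately and after an hour. If only the hard spin clumps, you're ready to rebook everyone. If the unspun portion clumps too, make fresh medium and check its pH, as even a good lot can deteriorate.

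Should gentle spinning still cause trouble, swim up directly from liquefied semen under 1.2 ml of medium for an hour at 37°C, if your comparison allows it. I'd repeat the affected runs, since clumping biases both recovery and motility.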